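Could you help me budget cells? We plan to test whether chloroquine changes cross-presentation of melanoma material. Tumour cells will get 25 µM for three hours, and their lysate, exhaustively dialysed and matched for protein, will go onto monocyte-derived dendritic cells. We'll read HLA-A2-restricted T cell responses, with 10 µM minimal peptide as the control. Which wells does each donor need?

Chloroquine beside a strong positive control made me pause, because an undemanding test can overlook partial damage. Cold detergent, for instance, leaves membrane raft proteins insoluble even when their attachment has weakened. In dendritic cells, chloroquine can lower surface HLA-A2 while abundant peptide, probably by saturating the T cells, still gives a normal response.

But that requires the drug to reach the presenting cells. Yours goes onto the tumour cells, and dialysis removes it before the dendritic cells are involved.

Use your usual layout, then: treated lysate, vehicle lysate, peptide and no antigen, each in triplicate. Compare lysates within donors, and repeat with independent lysate preparations.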